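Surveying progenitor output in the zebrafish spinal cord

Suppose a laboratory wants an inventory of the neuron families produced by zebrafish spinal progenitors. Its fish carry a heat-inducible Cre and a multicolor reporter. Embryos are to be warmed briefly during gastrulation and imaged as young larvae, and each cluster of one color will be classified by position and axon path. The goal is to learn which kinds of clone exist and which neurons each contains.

Plan a second group of embryos, pulsed when the latest progenitors of interest begin producing neurons, and test whether you need it. An early pulse does not guarantee that every later lineage gets marked. In the Drosophila embryonic nerve cord, Flybow induction at stages 5–8 yields too few clones from six late-delaminating neuroblasts, whereas induction at stage 11 provides them. Early neuroblasts usually lack labeled first-born cells under both schedules. Neither effect can be assumed for Cre in fish, where progenitors also behave differently.

Divide siblings into early, late and unheated groups, and count each target clone type per embryo. Many clones without heating indicate leak, which must be dealt with first. If a type is rare in both heated groups, moving the pulse closer to its emergence is a reasonable but unvalidated next step. The counts show whether coverage depends on timing, without identifying a mechanism. Check clone membership against independent single-cell dye labeling before calling any family complete.

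Use the early pulse alone if it covers your targets, and keep both if some depend mostly on the later pulse.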